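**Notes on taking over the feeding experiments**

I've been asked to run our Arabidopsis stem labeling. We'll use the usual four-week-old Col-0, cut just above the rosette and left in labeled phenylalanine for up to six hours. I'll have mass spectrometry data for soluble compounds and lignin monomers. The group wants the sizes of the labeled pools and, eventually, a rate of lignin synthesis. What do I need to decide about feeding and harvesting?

After six hours at 0.3 mM, free labeled Phe and p-coumarate are roughly twenty to thirty times more concentrated in the bottom 2 cm of these stems than higher up. The unlabeled pools are similar throughout. If I ground whole stems, I'd be burying a short, strongly labeled piece in weakly labeled tissue, and the average would describe neither. So my most important decision is to harvest the base alone.

I'll stand the stems in 0.5 mL of medium in 1.5 mL tubes and keep them topped up. For Phe and p-coumarate, 0.3 mM is workable. For later intermediates and flux, I'll use 1 mM and still take the base, though I can't assume the same gradient at that dose. At harvest I'll rinse three times, cut off the bottom 2 cm, pool ten pieces per sample, weigh them and extract.

For the rate, a workable route is to harvest at several times, multiply the labeled fraction of released monomers by total lignin, and take the slope against time. I must be careful what I call it. At 1 mM most labeled pools keep climbing and the new lignin differs in composition. Feeding probably accelerates lignification too.

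If anyone wants upper segments, I'll first measure labeled and unlabeled Phe and p-coumarate in consecutive 2 cm pieces from three replicate sets, alongside briefly dipped, rinsed stems. High label in those controls means better rinsing and a repeat. Even labeling well above them allows one calibration range. A steep drop calls for separate standards, which I'd initially center at a twentieth of the basal level. I'll run the same check if we change genotype, age or immersion depth.

For now, the protocol will specify the bottom 2 cm, and I'll report every rate as flux in a fed cut end.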